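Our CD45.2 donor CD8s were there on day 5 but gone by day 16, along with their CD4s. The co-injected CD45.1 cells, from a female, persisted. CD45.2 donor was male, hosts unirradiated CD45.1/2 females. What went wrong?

Your female hosts almost certainly rejected the male cells through the H-Y antigens. Engraftment followed by loss of both subsets within two to three weeks, while female cells persist, is the classic pattern.

1. Repeat with female donors for both populations. If you only have male CD45.2 donors, use male hosts, which accept either sex.
2. If sex-matched cells also disappear, suspect background mismatch or an immunogenic reporter. Backcross, or use Rag knockout hosts if lymphopenia suits the question.
3. If the donor is a mutant, include a wild-type littermate transfer, since loss of only the mutant cells would suggest a real survival defect.

Don't reuse these hosts, as they are now primed against male cells. Day 5 probably preceded most rejection, but treat those data as preliminary.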